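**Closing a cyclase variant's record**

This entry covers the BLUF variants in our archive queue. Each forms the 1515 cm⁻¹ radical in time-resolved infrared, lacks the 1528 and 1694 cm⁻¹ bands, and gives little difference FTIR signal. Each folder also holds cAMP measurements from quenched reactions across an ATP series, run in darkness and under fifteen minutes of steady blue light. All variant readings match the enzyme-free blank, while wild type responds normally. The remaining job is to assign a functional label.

A label assigned hastily from infrared alone could misclassify a working enzyme, because pulses can miss a state that accumulates under a lamp, and difference FTIR hides protein that is already switched on. These folders include product measurements in steady light and darkness, which exclude both possibilities. Label the variants in the normal way.

1. Enter "no detectable cyclase activity." Slow accumulation of active protein would have produced cAMP in the illuminated tubes, and pre-activation would have produced it in the dark ones.
2. Copy over the detection limit, enzyme concentration, ATP range and illumination conditions, because these define what the label covers.
3. Attach the wild-type result, since it shows that the lamp and reagents worked.
4. Leave kcat and KM unassigned. Fitting rates that equal the blank gives meaningless parameters.
5. Describe the spectra as showing anionic radical formation without a detected light state. This preserves the photochemical observation alongside the functional one.
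6. Archive the sample without further assays, as the existing data answer the question.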